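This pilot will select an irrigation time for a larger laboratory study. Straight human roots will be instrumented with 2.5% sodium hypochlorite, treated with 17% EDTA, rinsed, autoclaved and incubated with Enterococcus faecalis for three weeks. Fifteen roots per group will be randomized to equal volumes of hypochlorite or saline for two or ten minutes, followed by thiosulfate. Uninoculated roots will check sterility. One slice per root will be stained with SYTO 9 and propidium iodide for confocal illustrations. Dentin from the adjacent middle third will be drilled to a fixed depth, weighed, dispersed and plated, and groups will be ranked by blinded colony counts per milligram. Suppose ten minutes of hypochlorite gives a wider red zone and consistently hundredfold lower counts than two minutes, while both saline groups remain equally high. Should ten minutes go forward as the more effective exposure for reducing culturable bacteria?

I can put only limited weight on the wider red zone. Propidium iodide reports damaged membranes and can also stain extracellular DNA, while hypochlorite can alter both the dentin and its fluorescence. One slice may also represent a root poorly. But the images are only illustrations here, and the ranking comes from colony counts, so my decision rests on whether those counts are fair.

My main concern with plating is that hypochlorite might keep killing after its allotted time. If the longer exposure left more in the dentin, bacteria could die in the collection tube and inflate the advantage of ten minutes. The thiosulfate step addresses this directly, since it reduces hypochlorite rapidly. Any traces beyond its reach would be consumed by the organic matrix and diluted during dispersal, so I find carryover an implausible source of a consistent hundredfold gap.

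Could the groups differ in flushing or sampling? The volumes are equal, and saline leaves equally high counts at both times, so longer wetting alone does not explain the reduction. Roots vary in their tubules and depth of infection, but randomizing fifteen to each group makes such a large imbalance unlikely. Drilling may kill some bacteria through heat, yet it is applied to the same depth in every group. Weighing corrects for the amount recovered, blinding protects the counting, and the uninoculated roots check for contamination. The hypochlorite used during preparation is common to all roots, and the high saline counts show that it did not prevent infection.

Some injured cells may survive without forming colonies, and others may lie deeper than the drill reaches. That would stop me from claiming that the roots were sterile. The stated outcome, however, is a reduction in culturable bacteria, which is what the plates measure, and more killing with longer contact fits the way hypochorlite diffuses and reacts.

I am confident in the ranking for the dentin sampled, and I would take ten minutes forward into the larger laboratory study.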